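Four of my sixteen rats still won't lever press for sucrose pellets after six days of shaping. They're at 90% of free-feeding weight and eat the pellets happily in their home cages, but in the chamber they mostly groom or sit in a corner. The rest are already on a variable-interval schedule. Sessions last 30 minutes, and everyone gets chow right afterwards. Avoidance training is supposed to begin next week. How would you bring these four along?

My best bet is that these four are still uneasy in the chamber or never learned what the dispenser click means. To tell which, put a few pellets in the magazine, then deliver more while each rat is facing away.

- If they leave the free pellets, treat it as fear. Give them extra handling and two or three quiet, dimly lit sessions with the lever retracted and the magazine baited.
- If they eat but ignore the click, repeat magazine training. Deliver about 30 pellets, averaging one a minute, until they reliably approach within a few seconds.
- If they eat a few and lose interest, motivation is probably low. Delay chow until an hour after the session, since they may be waiting for dinner, and ease them toward 85% of free-feeding weight if your protocol allows.

If all four use the same chamber, first check that its dispenser delivers and its lever registers a light press.

Once they collect promptly, put a little crushed pellet paste on the lever and reward approaching, touching and finally pressing. Reinforce every press until they earn about 50 pellets in each of two sessions, then step through VI 15 s and VI 30 s toward your target. If three days of shaping gets nowhere, try autoshaping, with the lever extended for 10 seconds before each free pellet, or an approved overnight session with water available.

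Hold off on avoidance for these four until their VI responding is stable, because shock is likely to suppress weak pressing. Allow an extra week, or delay everyone if the cohort must run together. Set a cutoff now, such as ten more sessions, and spread the four across treatment groups, since they may be your most anxious animals.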